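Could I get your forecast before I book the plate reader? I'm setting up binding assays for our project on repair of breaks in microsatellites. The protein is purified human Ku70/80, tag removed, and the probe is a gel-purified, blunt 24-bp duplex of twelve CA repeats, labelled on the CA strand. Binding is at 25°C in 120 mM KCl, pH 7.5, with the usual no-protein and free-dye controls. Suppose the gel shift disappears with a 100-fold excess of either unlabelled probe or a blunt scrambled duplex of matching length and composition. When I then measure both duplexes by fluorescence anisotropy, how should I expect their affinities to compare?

The competition result says less about relative affinity than it seems to. At a hundredfold excess, a competitor that bound ten times more weakly could still remove most of the shift, so both lanes would look empty. It shows that Ku binds the scrambled duplex, but the forecast has to come from how Ku recognises DNA.

Ku threads onto an end through a preformed ring and contacts mainly the sugar-phosphate backbone, with little opportunity to read bases. Your duplexes offer the same length, composition and blunt ends. Each comfortably holds one heterodimer, and any crowded second loading at high protein should be similar for both. Different terminal base pairs or flexibility might shift binding modestly, but I see no basis there for a large preference.

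Could the repeat present a different structure? Alternating CA/TG can form Z-DNA, but that needs supercoiling or conditions far harsher than 120 mM KCl on a short linear fragment. The strands can also anneal out of register. However, full pairing is the most stable arrangement, gel purification removes larger assemblies, and Ku tolerates short overhangs anyway. Neither possibility changes my expectation.

The remaining issue is whether anisotropy could show a difference if there were one. Ku binds ends at around nanomolar concentrations or tighter, close to the probe concentrations plate readers need. With probe well above the dissociation constant, both curves simply count binding sites and overlap regardless of affinity. Neighbouring bases may also alter the dye's brightness or mobility, but that mainly changes the signal's amplitude, which you will fit separately for each duplex.

I expect essentially the same affinity for both, within about two- to threefold, with no meaningful preference for the CA repeat. I am quite confident of that, on the strength of Ku's binding mechanism. Book the reader, use the lowest probe concentration that gives a clean signal, and fit with the quadratic binding equation, reporting an upper limit if binding proves too tight to resolve.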